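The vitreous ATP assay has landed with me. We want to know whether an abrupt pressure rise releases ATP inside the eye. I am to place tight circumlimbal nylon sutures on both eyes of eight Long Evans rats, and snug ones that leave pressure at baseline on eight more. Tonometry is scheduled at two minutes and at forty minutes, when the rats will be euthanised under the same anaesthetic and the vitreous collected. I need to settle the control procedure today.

My controls have to share the anaesthetic, the needle passes and the contact of the thread, while staying at normal pressure until I sample them. Will a snug loop do that?

I know when it fails. Left on a rat's eye, a snug suture that reads normal at surgery produces sustained hypertension in about half of eyes within three to five weeks. That is why chronic experiments need slack shams and weekly pressures.

But my samples come out at forty minutes, and the animals never wake. Whether the late rise comes from gradual tightening or from scar forming around the buried passes, it has no time to develop here. The two scheduled readings span practically the whole time that the suture is on a living eye, so normal values really do mean a normal-pressure control.

The plan is right as written. I'll tie the eight shams snugly, take the two readings, collect the vitreous and compare ATP between groups, with each rat as one replicate.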